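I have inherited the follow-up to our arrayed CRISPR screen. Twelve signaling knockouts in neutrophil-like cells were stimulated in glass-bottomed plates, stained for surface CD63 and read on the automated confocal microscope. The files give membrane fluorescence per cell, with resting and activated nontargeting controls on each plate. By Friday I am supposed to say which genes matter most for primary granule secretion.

A microscope still sees CD63 delivered by other vesicles. Depending on the pathway, a knockout could stop secreting yet keep roughly half its staining, so I need myeloperoxidase measured in the medium. Deleting kinases can also dim resting cells, so every line gets its own unstimulated wells.

For each readout, I'll subtract resting from stimulated values, then compute inhibition as 100 × (1 − knockout rise / control rise). I'll order viable lines by myeloperoxidase inhibition across three or more independent experiments. The mismatch is thinly documented, so I'll compare both rankings.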